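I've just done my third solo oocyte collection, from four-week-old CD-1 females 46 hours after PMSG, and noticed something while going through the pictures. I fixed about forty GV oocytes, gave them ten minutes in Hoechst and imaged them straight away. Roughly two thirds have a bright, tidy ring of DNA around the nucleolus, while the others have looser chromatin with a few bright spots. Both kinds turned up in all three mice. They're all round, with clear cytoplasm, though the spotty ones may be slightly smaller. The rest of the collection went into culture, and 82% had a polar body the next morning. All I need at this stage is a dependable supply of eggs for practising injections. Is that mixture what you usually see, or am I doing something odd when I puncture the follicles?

Yes, that mixture is normal, and nothing here suggests a problem with your puncturing. The tidy rings are the surrounded nucleolus (SN) configuration, and the looser chromatin with bright spots is the non-surrounded nucleolus (NSN) configuration. Oocytes move from NSN to SN as they finish growing and shut down transcription, which is why the spotty ones look slightly smaller. Puncturing releases both, and two thirds SN is reasonable for primed mice of that age. Your 82% polar body rate is a good result, especially for a third collection.

For a dependable practice supply, I'd keep the same mice and timing and use this routine:

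1. Puncture the large antral follicles and favour oocytes with several complete layers of cumulus. After stripping them, keep the larger ones, around 75 to 80 µm without the zona. There is no need to sort with Hoechst.

2. For GV injections, collect into warm M2 containing 2.5 µM milrinone to hold the arrest. Allow about an hour of recovery after stripping.

3. Take only ten to twenty onto the rig at once, and return them to the incubator within about twenty minutes.

4. To mature them, wash through five or so drops of inhibitor-free medium and culture for 14 to 16 hours. Thorough washing matters because carried-over milrinone holds back maturation.

5. Keep ten uninjected oocytes alongside each session, and score survival after an hour and polar bodies the next morning. If only the injected group does badly, look at the needle and injection volume. If both do, check the medium and temperature.

If you want to practise on MII eggs, your overnight cultures will do. For ICSI with embryo development afterwards, ovulated eggs are better, so give 5 IU hCG about 48 hours after PMSG and collect from the ampullae 13 to 15 hours later. Save the smaller leftover oocytes for testing needles and setting pressures before you start on the good ones.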